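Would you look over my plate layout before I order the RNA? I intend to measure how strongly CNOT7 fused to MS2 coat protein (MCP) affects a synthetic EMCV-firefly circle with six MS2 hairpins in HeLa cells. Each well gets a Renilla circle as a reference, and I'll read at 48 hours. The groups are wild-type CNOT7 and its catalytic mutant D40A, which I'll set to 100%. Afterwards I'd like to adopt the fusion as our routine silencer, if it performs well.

Set Flag-MCP to 100% instead. D40A still represses circles, so dividing by it could make a strong silencer look weak. Keep wild-type CNOT7, which under conditions like yours should cut output by over 90% despite having no tail to remove.

Add DCP1A-MCP, another strong repressor of synthetic circles, and YTHDF2-MCP, then repeat every group with a hairpin-free firefly circle. Divide each well's firefly/Renilla ratio by the corresponding Flag mean. Your routine silencer should be the fusion that gives the lowest value with hairpins while sparing raw output without them.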